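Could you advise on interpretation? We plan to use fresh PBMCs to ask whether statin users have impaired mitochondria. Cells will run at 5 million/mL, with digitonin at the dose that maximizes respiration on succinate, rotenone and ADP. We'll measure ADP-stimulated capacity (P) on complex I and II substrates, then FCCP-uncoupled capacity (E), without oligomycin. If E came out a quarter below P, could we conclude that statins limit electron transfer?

Your detergent dose will be judged by one rate, while your conclusion will rest on a different one. When a preparation is optimized that way, any harm it does to the second measurement goes unseen, and is easily credited to the treatment under study.

Here statins would take the blame for something digitonin can do in healthy cells. The PBMC titration with succinate and ADP is biphasic, and its highest point is an overdose that pushes E under P. The mechanism is unknown. Nor could your result describe the cells as they were in the donor, because electron transfer must have been able to support the P you recorded. You would have evidence of inhibition during the assay, with the statin question still open.

Rule out FCCP overshoot, then calibrate on healthy untreated donors, matching the study's delay after collection. Perform complete runs at single doses from 2 to 6 µg/million cells. Sparse digitonin underestimates P, while excess lowers E and eventually both, so keep the dose where the two are high and nearly equal. In the study, flag runs with E/P or P/E below 0.8 and report any exclusions. Retest unusual patients at neighbouring doses, without forcing their ratios to 1.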